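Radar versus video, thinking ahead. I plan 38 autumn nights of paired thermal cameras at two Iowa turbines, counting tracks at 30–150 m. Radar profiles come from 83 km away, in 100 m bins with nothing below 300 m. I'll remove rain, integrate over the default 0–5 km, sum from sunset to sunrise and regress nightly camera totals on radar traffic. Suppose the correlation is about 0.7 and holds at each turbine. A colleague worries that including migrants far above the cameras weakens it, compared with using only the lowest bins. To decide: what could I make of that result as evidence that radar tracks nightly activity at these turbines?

Let's draw the two layers, with cameras at 30–150 m and radar from 300 m upward, 83 km away. They never count the same animals, so any agreement must come from conditions shared across the region. That is reasonable, because autumn migration pulses follow weather systems spanning hundreds of kilometres.

Now we can take your colleague's concern. On tailwind nights migrants may fly high, raising radar traffic without a matching rise at the turbines. But most nocturnal migrants fly within roughly the lowest 1.5 km, so the top bins add little, and busy nights tend to be busy across heights. For the lowest bins to do much better, nightly changes in altitude would have to rival changes in total traffic, which commonly varies tenfold or more. Those bins also miss the camera layer and are more exposed to ground clutter. They might improve the correlation modestly, but any dilution is already included in our 0.7 and would not undermine it.

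Could the agreement instead be an artefact of summing over lengthening nights? Night length changes by only tens of percent over such a study, far too little beside those migration pulses to explain much of the relationship.

So we could take the result as good evidence that regional radar traffic tracks nightly activity at these two turbines in autumn. It accounts for about half the variance, with a rough 95% interval for the correlation of 0.5 to 0.8, somewhat wider if consecutive nights are correlated. Agreement at both turbines argues against a quirk of one installation, although they share the same nights and weather. We should keep 0–5 km as the main analysis and report the lowest bins as a secondary comparison. Our claim would be a useful index of relative activity, without extending it to collisions or other sites.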